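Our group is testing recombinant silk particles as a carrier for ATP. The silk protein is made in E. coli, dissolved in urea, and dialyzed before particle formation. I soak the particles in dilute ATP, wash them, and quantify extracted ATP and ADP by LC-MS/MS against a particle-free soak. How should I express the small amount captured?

Your peaks arise when solvent releases nucleotide from the particles, including any that accompanied the silk out of E. coli. Urea and dialysis can leave some behind, invisible to a particle-free control. Whether silk retains any needs checking, so soak same-batch particles without ATP, then wash and extract them identically. For each nucleotide, calculate (ATP-soaked particles − ATP-only soak) and (untreated particles − buffer), dividing each by its own recovered protein. Report both, with the first minus the second as net capture, provided that difference exceeds replicate uncertainty.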